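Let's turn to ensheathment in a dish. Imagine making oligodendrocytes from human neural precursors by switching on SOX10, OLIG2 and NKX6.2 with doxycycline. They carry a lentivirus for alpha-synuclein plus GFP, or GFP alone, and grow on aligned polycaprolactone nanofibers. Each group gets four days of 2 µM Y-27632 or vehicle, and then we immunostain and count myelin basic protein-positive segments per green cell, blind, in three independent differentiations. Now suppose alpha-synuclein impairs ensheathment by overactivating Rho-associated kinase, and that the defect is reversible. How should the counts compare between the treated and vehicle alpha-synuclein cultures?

Let's draw the two alpha-synuclein cultures side by side. They share the virus, transcription factors and fibers, so those effects should largely cancel. If excess Rho-associated kinase activity keeps actomyosin too contracted for processes to extend and wrap, Y-27632 should relieve that restraint.

What might fail to cancel? We divide by surviving green cells, so killing poor ensheathers could raise the average without rescuing anything. To raise it by half, though, we would need to lose at least a third of the cells, very selectively. That is unlikely at 2 µM, well below the 10 µM routinely used to help human stem cells and neural cultures survive. Green cell counts from the same images would reveal such a loss.

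The drug may also promote process growth and maturation regardless of alpha-synuclein. That could be appreciable, but it pushes in the same direction, and our treated GFP-only cultures measure it.

So we expect more myelin basic protein-positive segments per green cell in treated than in vehicle alpha-synuclein cultures, moving toward the GFP-only level, though recovery may be partial at this dose. A larger gain than in the GFP-only cells would support reversal of the alpha-synuclein defect specifically.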